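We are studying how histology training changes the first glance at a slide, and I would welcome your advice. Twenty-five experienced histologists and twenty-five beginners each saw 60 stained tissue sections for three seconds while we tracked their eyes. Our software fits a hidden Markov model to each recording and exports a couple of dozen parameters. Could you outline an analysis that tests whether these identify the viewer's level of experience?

Budget for at least ten complete analyses, each with its own seed, specified up front. The software initializes its fits randomly, and with recordings this brief, that can settle whether experience appears detectable, even across 60 sections. A permutation test on a single export cannot measure this dependence.

For each seed, regenerate every model, holding the number of states and their ordering rule constant. Cross-validate a classifier for each section. Two dozen features are a lot for fifty viewers, so begin with the first principal component and add others only through nested cross-validation. Derive scaling and components from training viewers alone, and never scale the groups separately.

Then permute experience labels across viewers about 2,000 times, cross-validating again each time. Calculate p = (1 + b)/(1 + B), where b of the B permutations match or exceed your observed average. Permuted accuracy well above 50% should send you looking for leakage.

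Show every seed's mean and median accuracy, chance estimate and p-value, and call the finding fragile if significance varies. A strong expertise effect may prove steadier, but evidence is limited, and these reruns are how you check.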